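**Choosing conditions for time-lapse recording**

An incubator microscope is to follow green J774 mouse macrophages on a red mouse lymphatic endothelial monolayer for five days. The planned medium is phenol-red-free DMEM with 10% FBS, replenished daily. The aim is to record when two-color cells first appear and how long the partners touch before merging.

Constant serum could leave little to film. RAW264.7 macrophages with a rat lymphatic line give a much larger two-color fraction without it, which makes your pair worth testing.

Attach overnight in serum, rinse, and record for five days in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA, omitting daily feeds. Run serum wells alongside, with endothelial-only controls for both media. Count live cells and check for engulfed red debris. Use BSA for the movies if it produces more two-color cells, most with thoroughly mixed labels and multiple intact nuclei.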